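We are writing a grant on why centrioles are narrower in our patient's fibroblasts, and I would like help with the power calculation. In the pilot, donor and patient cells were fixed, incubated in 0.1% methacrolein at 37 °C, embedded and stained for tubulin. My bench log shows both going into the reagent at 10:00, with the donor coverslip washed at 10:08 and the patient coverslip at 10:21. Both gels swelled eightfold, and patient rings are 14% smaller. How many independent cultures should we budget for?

The patient cells spent 21 minutes in methacrolein, while the donor cells spent eight. That gap alone could explain your effect. Anchoring has a narrow optimum around 7–10 minutes, and by 20 minutes centrioles come out roughly 15% smaller, probably from overfixation. Equal gel swelling cannot reveal this, because the restriction is local. A power calculation needs a fresh pilot.

First, give several independent cultures of each line exactly eight minutes in 0.1% methacrolein at 37 °C. Stagger the starts, and move each coverslip straight into the first of three 5-minute PBS washes.

Next, cast gels from 34% sodium acrylate, 12% dimethylacrylamide, 10% acrylamide, 0.0001% bisacrylamide and 1% NaCl in PBS, with APS and TEMED at 0.15% each. Allow an hour at 37 °C. Heat them at 85 °C for 90 minutes in 50 mM Tris (pH 6.8), 200 mM SDS and 200 mM NaCl, then wash, swell, label and swell again.

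Then measure around 20 end-on rings per sample at a fixed position along the barrel. In donor cells, expanded diameter over independently known native diameter for the same marker should equal the gel factor. Look also for unbroken staining and preserved proportions between concentric structures. Do not calibrate patient rings to a normal diameter, as that would erase any real phenotype.

The window is only thinly documented. Should the donor check fail, test 3, 7, 10 and 20 minutes, then vary denaturation, and apply whichever condition matches the gel to both lines.

Finally, divide diameters by each gel's factor and calculate the standard deviation, s, among culture means. For 80% power at a two-sided 5% level, budget roughly 16 × s²/d² cultures per line, where d is the smallest difference worth detecting. Use an exact t-based calculation if that number is small, and leave the 14% out of the grant unless it survives matched anchoring.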